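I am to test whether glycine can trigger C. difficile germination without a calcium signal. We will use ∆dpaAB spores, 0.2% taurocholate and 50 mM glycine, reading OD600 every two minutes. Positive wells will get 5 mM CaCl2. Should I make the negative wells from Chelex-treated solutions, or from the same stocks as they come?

Calcium released by neighbouring spores is the obvious worry, but this mutant lacks the calcium dipicolinate store. What concerns me is using wholesale removal to probe a single function. Whatever else relied on the missing part goes too, inflating that function's importance. Mutants of ATG2A meant to stop lipid transfer can also weaken membrane tethering, so their failure cannot be pinned on transfer.

Here the signal corresponds to transfer, and the hidden second function is an apparent need for low-micromolar calcium, probably as a cofactor. Micromolar EGTA inhibits germination. Chelex is untested, but might do likewise and make glycine look insufficient.

I will use the stocks as they come, preserving trace calcium, and report "no added calcium". Depletion gets its own wells, with 0–50 µM EGTA. At the lowest largely blocking dose, I will test equimolar CaCl2 with and without EGTA. It should at least partly rescue, yet do nothing alone, if the trace role is separate.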